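Ammonium acetate and cyanoborohydride turn ketones in river organic matter into amines that a mass spectrometer can pick out. I note that a large excess labels almost as poorly as too little, and nobody knows why.

My other reading concerns polymer chains grown on implants to prevent scarring. A thick layer wets perfectly yet can scar worse than no coating, probably through roughness, while a very short one protects. The chemistry is unrelated, but both treatments work best well short of their maximum.

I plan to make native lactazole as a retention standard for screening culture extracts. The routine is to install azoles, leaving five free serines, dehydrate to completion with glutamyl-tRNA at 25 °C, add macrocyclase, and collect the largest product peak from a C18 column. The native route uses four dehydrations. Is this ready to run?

"To completion" is another maximum chosen without comparison, and the wanted material may peak before it. Dehydratase exposure is my reagent dose or chain length. Too much would have me bottle the wrong compound and judge every extract against it.

The azoles won't hold the count at four. All five serines react, giving mainly Dha4-lactazole, 18 Da light (m/z 692.20, 2+). Nor can I just bring macrocyclase forward to join the dehydratase, since that gives a product 18 Da heavy.

So I must change the schedule, where those methods changed an amount. I'll start all enzymes together, 1–2 µM each, overnight at 25 °C, and check for m/z 701.2 and native fragmentation before collecting.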